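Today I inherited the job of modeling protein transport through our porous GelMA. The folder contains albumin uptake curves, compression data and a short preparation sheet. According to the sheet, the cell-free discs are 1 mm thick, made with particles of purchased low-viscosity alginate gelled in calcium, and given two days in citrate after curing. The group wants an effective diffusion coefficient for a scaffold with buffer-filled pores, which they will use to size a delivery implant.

Alginate that has dissolved has not necessarily left the gel. Citrate only takes away calcium, and the GelMA mesh probably holds back long chains. Our grade could be around 170 kDa, long enough to remain after two days, so these curves may describe pores containing polymer. I need discs made with chains near 16 kDa before I fit anything.

The essential change is to stir the alginate at 20 mg/mL in water, covered, for three days at 80 °C. I will dialyze against water in 3.5 kDa tubing, since 12–14 kDa tubing could lose the product, and then freeze-dry. Twenty grams would need 8–10 days, so I will make less.

Next I will redissolve it at 20 mg/mL, gel it in 13 mg/mL calcium chloride, blend for 30 seconds, spin gently for five minutes and pour off the liquid. Each gram of dry GelMA, made up at 10% w/v with LAP, gets 16 g of wet particles. I will cast at 1 mm, chill for 15 minutes at 5 °C and cure for ten minutes at 365 nm and 10 mW/cm². Leaching takes 48 hours at 37 °C in 55 mM sodium citrate in phosphate-buffered saline, followed by rinsing. That duration is acceptable only because there are no cells inside.

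I cannot assume success, since support comes from qualitative imaging of small discs and other labs' experience is mixed. I will make fluorescein-labeled pilots from heated and unheated alginate and image their centers before and after leaching. Lingering signal means a longer leach and, if available, gel permeation chromatography to check chain length. Even a dark center could hide traces.

Our compression data cannot settle this, because partly cleared gels are similarly soft. Pore interconnection needs its own test. Then I can repeat the uptake measurements and fit them, remembering to recheck clearance at the implant's thickness.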